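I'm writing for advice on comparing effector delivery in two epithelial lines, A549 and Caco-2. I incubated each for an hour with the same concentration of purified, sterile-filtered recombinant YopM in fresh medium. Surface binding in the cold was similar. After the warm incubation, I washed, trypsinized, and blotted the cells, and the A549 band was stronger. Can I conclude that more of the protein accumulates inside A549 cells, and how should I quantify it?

Yes, provided the routine controls hold. A protected effector band needs extra scrutiny in live infections, where one line may engulf more bacteria and so shelter more effector without receiving more injections. In that setting, you would count internal and external bacteria separately. You added purified protein, so there are no bacteria to carry effector in, and protease protection addresses the question you are asking.

Start by trypsinizing a cold-bound sample from each line. Its band should all but disappear, showing that digestion removes surface YopM. Check that the cells remain intact, and inhibit and wash away the trypsin before lysis.

Next, load equal cell numbers beside a dilution series of your YopM stock. Read each band from the linear part of that standard curve, subtract the digested cold control, and express the remainder per cell. Compare the lines over at least three independent incubations.

Report the outcome as intracellular YopM at one hour, bearing in mind that this includes protein in endosomes as well as in the cytosol.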